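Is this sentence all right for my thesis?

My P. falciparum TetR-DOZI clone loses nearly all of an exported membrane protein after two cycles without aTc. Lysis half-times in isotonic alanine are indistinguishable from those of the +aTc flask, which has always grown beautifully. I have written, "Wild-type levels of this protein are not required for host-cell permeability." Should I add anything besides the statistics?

You need the unmodified parent to support that sentence. Your +aTc cells may already transport poorly because of incomplete rescue, a tag or selection, even while growing beautifully. Comparing your flasks cancels whatever defect they share.

Assay both lines with and without aTc, stage-matched and about four weeks off blasticidin S. Compare each arm's 1/half-time with the parent's, giving confidence intervals. If both match the parent, your claim is reasonable. If both are lower, write, "The engineered line had reduced permeability, and further depletion had no detectable effect."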